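Tools acquire the label "cell-specific" from a finite list of tissues, and may act on quite different cells in places left off the list. The mouse line Ucp1-CreERT2 appears to delete genes only in brown fat when likely organs are tested in bulk. Yet a fluorescent reporter reveals activity in the brain's choroid plexus. Small populations go unsampled, or their changes vanish into an average.

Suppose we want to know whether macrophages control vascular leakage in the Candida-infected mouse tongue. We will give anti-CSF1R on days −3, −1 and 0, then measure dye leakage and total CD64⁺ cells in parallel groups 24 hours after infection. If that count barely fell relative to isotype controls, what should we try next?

Success is being judged by one pooled measurement and an expectation formed elsewhere, which together can conceal action on an unlisted cell type. The CD64 total resembles the bulk organ test, and Langerin⁺ dendritic cells, also CD64-high here, are the overlooked site. We might discard an active antibody as a failure.

In this setting, four days of blockade removes most of those dendritic cells. Unlike brown fat in the example, however, the intended target shows little change: Langerin⁻ macrophage-like numbers stay near normal. This is unexplained and rests on limited evidence.

Before raising the dose, resolve the subsets. Digest with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C, and count CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. If only Langerin⁺ cells decline, accept that the antibody worked, and test macrophages with another, locally verified method.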